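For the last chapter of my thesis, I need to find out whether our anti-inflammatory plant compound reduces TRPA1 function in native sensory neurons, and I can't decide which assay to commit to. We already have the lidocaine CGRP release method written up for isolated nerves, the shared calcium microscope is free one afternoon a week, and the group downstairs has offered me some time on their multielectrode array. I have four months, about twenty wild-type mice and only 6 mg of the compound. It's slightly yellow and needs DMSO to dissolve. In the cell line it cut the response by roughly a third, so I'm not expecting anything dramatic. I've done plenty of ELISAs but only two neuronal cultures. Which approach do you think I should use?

I'd use calcium imaging of cultured dorsal root ganglion neurons. It identifies the TRPA1-responsive cells and gives you several conditions per mouse, which matters for a one-third reduction. That could disappear in the scatter of nerve CGRP release, and lidocaine also activates TRPV1 and blocks sodium channels. The array means learning another technique and is better for questions about excitability.

Spend the first month and about four mice practising cultures, ideally alongside someone experienced, and finding a half-maximal mustard oil (AITC) concentration, probably 10 to 50 µM. Plate six to eight laminin-coated coverslips the day before your slot. Then allow eight to ten weekly sessions with one mouse each, leaving time and animals spare.

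Load with 2 to 5 µM Fura-2 AM for 30 to 45 minutes. Pretreat with compound or vehicle for five to ten minutes, apply AITC for a minute, then finish with 1 µM capsaicin and 50 mM KCl, washing between them. These help reveal general suppression. Use separate coverslips for each treatment because TRPA1 desensitises, and include 1 to 10 µM A-967079 as a positive control for block. Analyse amplitude and percentage responding blind, with the mouse as your replicate.

Your 6 mg should be ample: at a molecular weight of 400, it makes 1.5 litres at 10 µM. Freeze single-use aliquots, protect them from light, start at the concentration that worked in the cell line and match DMSO at 0.1% or less. Yellow compounds can absorb or fluoresce at Fura-2 wavelengths, so check yours on unloaded cells first and switch to Fluo-4 or a red dye if necessary. Watch the pretreatment period too, since many plant compounds activate and then desensitise TRPA1.

If the cultures aren't reliable by week six, switch to CGRP release with AITC as the stimulus, pairing left and right nerves from each mouse. That uses your ELISA skills, but stick to one compound concentration to preserve statistical power. If you do use your lidocaine method on sciatic nerve, keep to 10 mM, since release at 30 mM largely bypasses TRPA1 and TRPV1 and could hide your effect. At 10 mM it needs both channels, so a reduction wouldn't tell you which one your compound affects.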